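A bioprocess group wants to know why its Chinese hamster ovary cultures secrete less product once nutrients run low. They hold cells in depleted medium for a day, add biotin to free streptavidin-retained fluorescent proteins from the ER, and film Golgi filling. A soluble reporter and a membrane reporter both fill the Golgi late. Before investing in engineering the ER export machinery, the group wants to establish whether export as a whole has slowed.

Start with what one molecule must do. It is freed at rate r and then transported at rate e. In a simple model with two consecutive first-order steps, its mean arrival time is

T = 1/r + 1/e.

Exchanging r and e leaves the arrival curve unchanged, so the movie cannot identify which step slowed. A second reporter may have its own e, but it relies on the same biotin uptake and unhooking. If depletion lowers r, both arrive late with export intact.

The remedy follows from the equation: change what determines r, and also measure something with no r term.

1. To change r, express a fluorescent secretory protein fused to aggregating mutant FKBP. Disperse it with 50 µM of the synthetic ligand SLF.

2. To eliminate r, knock a SNAP-tag into native ERGIC-53. Film it at intervals of a few seconds with inclined illumination, align peripheral puncta at first appearance, and take their early intensity slopes. Because it recycles, this only approximates export.

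3. Apply these assays and the biotin assay to fed cells and cells depleted for 2 or 24 hours. The short exposure checks responsiveness, and the long one tests persistence. Supply each trigger in the medium those cells already occupy.

4. For triggered cargoes, read intensity G inside a Golgi marker, including any fragments, each minute until maximal. Fit (G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt), allowing a lag if residuals demand it. The half-time, ln(2)/k, still reflects both steps.

5. Collect around 20 cells per condition and three independent experiments initially. Compute separate depleted-to-fed ratios with confidence intervals.

A general fall in e should appear in all three assays, and only that outcome supports the group's idea. The added cargoes may instead be normal after prolonged depletion while biotin reporters stay late. That would implicate their release or their particular sorting. Recovery cannot be assumed in hamster cells, so let the time course decide.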